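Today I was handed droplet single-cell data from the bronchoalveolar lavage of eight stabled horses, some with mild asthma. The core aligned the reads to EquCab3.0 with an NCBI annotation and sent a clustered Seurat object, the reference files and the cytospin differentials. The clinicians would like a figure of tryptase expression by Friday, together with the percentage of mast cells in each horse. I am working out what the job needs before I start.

My instinct is to search for TPSAB1 and TPSB2, try the unnamed loci, and put any absence down to dropout. That would miss counts stored under another gene's valid name. In this assembly, reportedly in NCBI release 103, tryptase appears to be called RET. Product descriptions could be wrong too.

First, I will locate the mast cells without tryptase, using MS4A2, FCER1A, LTC4S, HPGDS and GATA2.

Second, I will sort their markers by fold change and read the top of the list for names that make little biological sense, starting with RET.

Third comes the check that matters most. I will pull the candidate's protein from the core's own reference and align it with human tryptases. I want high homology and an intact catalytic histidine, aspartate and serine. A length near 275 residues fits tryptase, while about 1,100 fits real RET. Some releases may have the name right, so I will rename nothing until this is done.

Fourth, I will run `FeaturePlot(obj, features = "RET")` and `VlnPlot(obj, features = "RET")` to see whether the signal coincides with MS4A2 and FCER1A.

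Fifth, if everything agrees, I will caption the figure "tryptase (annotated as RET)" and fix the mapping before anyone converts orthologues or analyses pathways. The evidence will be strong but indirect, and it cannot tell me whether the gene is TPSAB1 or TPSB2.

The percentages need to go beside the cytospin counts. Sequencing equine lavage tends to underrepresent mast cells and granulocytes, so a small cluster would not prove that they were scarce in the horse. I should not expect looser filters to bring them back. For future samples, loading within an hour in medium with serum and RNase inhibitor might improve overall proportions. Support for that is thin, so I would check it against cytology and would not count on it for mast cells.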